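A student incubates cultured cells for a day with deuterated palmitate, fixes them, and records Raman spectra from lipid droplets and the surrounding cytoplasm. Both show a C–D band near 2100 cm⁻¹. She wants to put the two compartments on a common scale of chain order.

Ordered chains give a narrower C–D band at lower wavenumber, and palmitate-loaded droplets can be highly ordered.

**Would palmitate-d31/oleic acid standards work?** No tested ratio reproduces such droplets. Oleic-rich liquids are too disordered, and palmitate-richer blends probably mix incompletely.

**What should she do instead?** She should measure dried DOPC/DPPC-d62 phospholipid mixtures at ratios from 0 to 8, interpolate the normalized bands, and find each spectrum's best ratio by least squares, including background.

**What should she expect?** The series spans nearly all cellular spectra, with these droplets resembling almost pure DPPC-d62 in order, though not in composition.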